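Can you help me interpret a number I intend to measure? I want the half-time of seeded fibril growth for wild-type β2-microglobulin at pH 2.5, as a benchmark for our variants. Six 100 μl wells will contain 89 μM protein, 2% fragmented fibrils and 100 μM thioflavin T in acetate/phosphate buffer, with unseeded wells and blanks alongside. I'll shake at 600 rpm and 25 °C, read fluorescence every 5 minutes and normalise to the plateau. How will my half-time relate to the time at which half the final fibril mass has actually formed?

Your two times will coincide if fluorescence rises in proportion to fibril mass, so the thing to examine is whether that proportionality changes during the run.

One possibility is that dye runs short, making the signal level off before growth ends. You have about one thioflavin T molecule per protein molecule, however, and fibrils generally bind only one dye per several subunits, so free dye should remain plentiful. Acid weakens the signal, and 100 μM dye absorbs some excitation light, but both act mainly as constant factors that normalisation removes. To shift the half-time appreciably, they would have to change substantially as fibrils accumulate, which is unlikely with buffered pH and excess dye.

The other possibility is that the material changes in brightness, through clumping or the formation of a different aggregate. At pH 2.5 and modest ionic strength, seeded β2-microglobulin predominantly extends the long, straight fibrils you supply. Shaking fragments them and speeds growth, but that is a real change in mass accumulation, which the dye reports. Clumping is more likely to add noise near the plateau than to move the midpoint much.

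Your fluorescence half-time should therefore be a good estimate of the time to half the final fibril mass, within well-to-well scatter and your five-minute sampling. Subtract the starting signal before normalising, so that it refers to newly formed fibril; counting the 2% seed would only move the threshold from 50% to 49% of the rise. It is a sound benchmark provided seed preparation and shaking stay the same for your variants.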